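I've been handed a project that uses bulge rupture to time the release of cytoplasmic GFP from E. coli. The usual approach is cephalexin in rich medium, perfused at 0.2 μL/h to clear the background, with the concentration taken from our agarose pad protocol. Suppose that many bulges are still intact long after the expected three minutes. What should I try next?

Before raising the dose, I should think about the stream running past a frail junction. Things that hold together during setup can part once liquid works on them. Freshly layered filter coatings can float off in water, probably from poor contact with their support, so later tests describe a partly bare filter.

My bulges might similarly have left their cells. It happens that detached bulges stop growing and persist, so I could be timing loose blisters, blaming weak drug action and learning little about the parents.

Even this gentle flow can lengthen lifetimes, probably partly through detachment. I'll first film at two-second intervals, score separation as its own outcome, and record the fates of bulge and cell body individually. Radius traces should flatten after separation if I'm right. If attached bulges are also slow, I'll reduce or stop the flow. Any new dose gets compared with the original dose in the same device, at the same flow and with the same medium switch, instead of with pads.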